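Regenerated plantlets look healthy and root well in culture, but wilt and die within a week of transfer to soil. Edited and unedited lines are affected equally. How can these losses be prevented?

The plantlets are most likely drying out, so wean them off high humidity gradually over two to three weeks. Leaves formed in culture have little cuticle and stomata that close poorly. Equal losses in unedited lines point to the transfer itself.

For the next batch, I would do the following:

- Choose plantlets with several actively growing roots about 2 to 5 cm long, and loosen the vessel lids for three to five days beforehand.
- Rinse off all the agar in lukewarm water, since its sugar feeds microbes. Keep the plants wet while you work, as they can wilt within minutes.
- Use small pots of clean, moist, free-draining mix, such as two parts peat to one part perlite, and cover each immediately with a clear dome or bag.
- Keep them near their culture temperature in gentle light, around 50 to 100 µmol per square metre per second. Avoid direct sun, which quickly overheats a dome.
- Leave the cover on for five to seven days, airing briefly each day, then open it progressively. If plants flag, go back a step.
- Keep pots out of standing water, and start quarter-strength fertilizer once new growth appears.

To confirm the cause, unpot a plant as it starts to wilt. Firm white roots under limp or crisp leaves indicate water loss. Soft brown roots or a pinched stem base indicate rot, which is the likelier cause if you already use covers. That calls for pasteurized mix, less water, earlier venting and, if necessary, a damping-off fungicide. Also check that the roots emerge from the stem, because roots arising from basal callus may connect poorly to the shoot. Recut those shoots and root them with less auxin.

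If losses continue, add two weeks in sterile vermiculite with sugar-free, half-strength salts in vented vessels before potting. Practise on unedited plants and, where the species allows, keep a copy of each valuable line in culture until its potted counterpart is making new leaves.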